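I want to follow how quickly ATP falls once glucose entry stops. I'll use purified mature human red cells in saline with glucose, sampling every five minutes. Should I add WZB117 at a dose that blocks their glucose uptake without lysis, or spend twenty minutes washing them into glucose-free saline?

Whenever a drug defines a pathway's role, ask whether it also hits a second supplier of the readout, since that loss would be charged to the first. For ATP, the candidate is respiration. In activated human CD4+ T cells, WZB117 can lower it from 1 µM, probably off-target, though full glycolytic block takes around 100 µM. Findings are mixed, so with those cells you'd titrate against both rates, and might find no selective dose.

Mature red cells, though, have no mitochondria and make their ATP by glycolysis, so there is no respiratory supply to lose. Use the inhibitor, because washing would obscure your earliest time points. Take a baseline sample, add drug or vehicle, and sample every five minutes as planned, allowing for a lag, possibly of hours, while the cells use up the glucose already inside them.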